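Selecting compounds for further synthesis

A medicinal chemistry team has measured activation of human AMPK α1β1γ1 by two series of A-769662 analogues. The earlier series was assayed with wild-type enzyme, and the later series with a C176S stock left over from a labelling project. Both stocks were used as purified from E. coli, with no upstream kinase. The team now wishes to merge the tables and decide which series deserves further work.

Merging these tables would probably penalise the later series. During expression, wild-type autophosphorylates roughly 60% of its β1-Ser108, stabilising the pocket these compounds occupy. C176S remains functional but lacks this phosphate, so good activators can appear weak. Treat both stocks with CaMKK2 and MgATP until phosphorylation of Thr172 and Ser108 levels off, and confirm comparable occupancy, preferably by mass spectrometry. Then reassay both series, with A-769662 as a shared reference, before ranking them. Because evidence for the mutant's behaviour is limited, also blot the original stocks for pSer108.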